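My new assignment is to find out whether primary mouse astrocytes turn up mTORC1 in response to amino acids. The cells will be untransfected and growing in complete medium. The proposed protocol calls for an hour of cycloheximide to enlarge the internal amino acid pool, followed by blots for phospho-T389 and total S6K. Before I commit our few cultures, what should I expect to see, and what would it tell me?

The natural first move would be to run drug against vehicle and call a stronger band an amino acid response. I might well get that band. But I would also have cut off the supply of every short-lived protein for an hour, so I couldn't say what produced it.

NPRL2, part of the mTORC1 inhibitor GATOR1, can fall within about half an hour of cycloheximide when it is tagged and overexpressed in human cells. Evidence linking that fall to rising S6K phosphorylation is thin, and perhaps only the unpartnered excess is unstable. For native NPRL2 in my astrocytes, loss is just a risk. Other unstable inhibitors, such as REDD1, could matter too.

Leaving the drug out is cheap, so I'll try this first.

1. I'll prepare matched media with and without amino acids, using dialyzed serum in both if the cells need serum.
2. I'll rinse paired wells and starve them of amino acids for 50 minutes.
3. I'll give one well amino acids for 10 minutes and its partner fresh starvation medium. These timings may need adjusting for astrocytes.
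4. I'll lyse both cold with phosphatase inhibitors and compare phospho-T389 divided by total S6K, repeating across preparations.

If the cells respond, I expect a higher ratio in the refed wells. That would show recovery from starvation, without telling me whether activity can exceed fed levels.

Should we later need cycloheximide for a conclusion involving NPRL2, I'll first blot drug and vehicle samples for both S6K signals and endogenous NPRL2, validating its band by knockdown. If phosphorylation rises, falling NPRL2 would be a possible confound, while steady NPRL2 would leave other inhibitors in question. An antibody that misses the native protein would settle nothing.

For now, I'll spend the cultures on starvation and refeeding.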